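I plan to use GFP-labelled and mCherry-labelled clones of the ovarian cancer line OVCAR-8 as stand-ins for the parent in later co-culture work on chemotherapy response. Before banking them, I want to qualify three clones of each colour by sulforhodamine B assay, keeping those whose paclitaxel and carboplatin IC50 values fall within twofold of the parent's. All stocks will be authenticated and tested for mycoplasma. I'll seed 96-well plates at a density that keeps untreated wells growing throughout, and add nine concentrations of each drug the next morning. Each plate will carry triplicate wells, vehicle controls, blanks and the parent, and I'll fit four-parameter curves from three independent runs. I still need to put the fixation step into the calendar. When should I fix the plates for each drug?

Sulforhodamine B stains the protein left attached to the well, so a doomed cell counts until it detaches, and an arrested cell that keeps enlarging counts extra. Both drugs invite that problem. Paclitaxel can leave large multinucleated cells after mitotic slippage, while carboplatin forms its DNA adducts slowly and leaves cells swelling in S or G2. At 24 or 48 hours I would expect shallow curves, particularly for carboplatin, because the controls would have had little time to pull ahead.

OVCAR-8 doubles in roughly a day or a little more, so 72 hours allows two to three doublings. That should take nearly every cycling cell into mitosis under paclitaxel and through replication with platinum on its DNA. But does taking that damage mean that a cell's fate already shows in the stain? With carboplatin it may not, because death can follow days of arrest. A clone able to repair or tolerate the adducts could leave as much protein at 72 hours as a parent whose swollen cells are about to detach. Their curves would overlap, with tight replicates, and I would accept a stand-in that later outlives the parent under treatment. Neither the curve fit nor the parent on each plate can recover a difference that has yet to develop.

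I can't tell whether any of my six clones behaves that way, so all of them should face a later reading before I call them equivalent. Five days gives roughly two more doublings for survivors to separate from dying cells.

The carboplatin plates will therefore be fixed 120 hours after dosing in all three runs, and the paclitaxel plates at 72 hours. For the longer assay I'll seed sparsely enough to keep the controls growing and include lower concentrations, so that a falling IC50 stays within range.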